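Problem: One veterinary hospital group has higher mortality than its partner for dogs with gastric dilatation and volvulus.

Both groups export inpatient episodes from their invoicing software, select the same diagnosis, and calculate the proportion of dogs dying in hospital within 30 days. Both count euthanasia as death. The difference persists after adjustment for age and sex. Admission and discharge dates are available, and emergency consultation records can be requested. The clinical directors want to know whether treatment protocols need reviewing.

A possible cause is that the groups invoice early deaths differently. One may open an inpatient episode as soon as stabilization begins, while the other charges only a consultation if the dog dies before reaching the ward. Identical searches then find that death in the first group and miss it in the second. Even a few omissions matter, because each removes a death from a fairly small total.

1. Ask each billing office how it records a dog that dies or is euthanized shortly after arrival. Tabulate deaths by length of stay, looking for an unusually small share on day zero. If both record these deaths alike, keep the ordinary comparison and investigate other causes.
2. Retain the original rate, D/N, where N is inpatient cases and D is their deaths.
3. Wherever early deaths are omitted, obtain the consultation records. Count dogs that died without admission and had this condition as their first diagnosis, E, and calculate (D + E)/(N + E). Do not add dogs that left alive or were referred onward.
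4. If those records prove unusable, remove every same-day episode from both groups, including survivors. Calculate (D − D0)/(N − N0), where N0 counts those episodes and D0 their deaths. Identify them by matching dates, since invoices may charge a minimum of one day.
5. Standardize each version by age and sex, keep referral rules constant, and show the original and corrected ratios together.

The support for these corrections comes from human heart attack data in one pair of countries, so check them locally. Where possible, run both and see whether they agree, and whether day-zero shares converge once consultation deaths are added.

Exclusion understates mortality, hides deaths that may reflect initial treatment, and misses brief overnight stays. Before attributing a remaining gap to protocols, consider severity and owners' decisions about euthanasia.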